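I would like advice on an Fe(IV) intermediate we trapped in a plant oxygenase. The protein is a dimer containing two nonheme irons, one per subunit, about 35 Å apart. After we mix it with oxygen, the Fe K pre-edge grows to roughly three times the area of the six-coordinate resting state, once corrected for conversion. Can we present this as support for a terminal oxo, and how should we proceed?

Comparing the area with established references is the natural first move, and here it is right. That comparison becomes ambiguous when two irons share oxo bridges, because unequal bridge bonds can multiply the intensity without any terminal oxo. Iron separation and Mössbauer equivalence must then decide the structure. Your irons sit 35 Å apart and cannot share a bridge.

Go ahead and normalize the edge, subtract the background, and integrate the pre-edge. Treat mononuclear Fe(IV)=O standards of similar spin and coordination identically. If the areas agree within error, present yours as support for a terminal oxo.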